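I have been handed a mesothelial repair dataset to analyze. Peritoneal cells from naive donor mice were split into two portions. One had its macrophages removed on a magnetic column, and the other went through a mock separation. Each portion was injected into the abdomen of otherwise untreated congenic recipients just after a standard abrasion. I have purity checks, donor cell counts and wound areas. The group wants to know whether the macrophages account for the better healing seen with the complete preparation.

My first question is whether removing these macrophages could have removed others. That happens when clodronate liposomes are injected into the cavity. Even a low dose reaches the liver, and TIM4-negative recruits later make Kupffer cell numbers look untouched. Here, though, the removal happened on a column, and no animal received a depleting agent. I have no reason to add liver sampling or fate mapping, so I will analyze this as an ordinary transfer experiment.

I will first confirm that the column removed the F4/80-high cells and that viability was similar in both portions. Then I will check that recipients received comparable numbers of the other cell types, since accidental B cell loss would muddy the comparison. The congenic marker will show whether the transfers took.

After that, I will compare blinded wound measurements, with one value per recipient and donor pool as a blocking factor. If the checks pass and the benefit disappears with macrophage removal, I will report that the benefit of the transfer depends on donor cavity macrophages.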